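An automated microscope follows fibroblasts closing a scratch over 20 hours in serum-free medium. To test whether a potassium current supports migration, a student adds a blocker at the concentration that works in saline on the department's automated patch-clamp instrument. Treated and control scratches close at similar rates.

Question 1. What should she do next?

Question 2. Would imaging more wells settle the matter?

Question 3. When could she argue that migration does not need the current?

Answer 1. Measure block using drug incubated in the migration medium, both for 15 minutes and for 20 hours with cells. Test increasing doses on the patch instrument against drug-free medium, calculating 100 × (1 − drug current / control current).

Answer 2. No. Medium can rapidly weaken a blocker even without serum, and extra wells would all share any underdosing. Only measurement will show whether her compound is affected.

Answer 3. She could do so if closure stays unchanged at a dose that still blocks strongly after 20 hours. Otherwise, her result is inconclusive.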